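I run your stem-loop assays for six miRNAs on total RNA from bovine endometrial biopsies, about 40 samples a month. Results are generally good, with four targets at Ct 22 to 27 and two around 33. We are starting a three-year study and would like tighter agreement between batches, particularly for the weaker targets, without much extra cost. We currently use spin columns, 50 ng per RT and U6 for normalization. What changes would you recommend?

The biggest gain will probably come from replacing U6, which often fails to track miRNA recovery.

1. Screen four or five candidate reference miRNAs across cycle stages and treatments, then use the geometric mean of the best two or three.
2. Make a large RNA pool, freeze single-use aliquots at minus 80 °C, and take one through every RT batch as a calibrator.
3. For the weak targets, use triplicate wells, since sampling noise matters at Ct 33. Titrate 10 to 50 ng per RT and choose a range where ΔCt stays constant, as inputs above about 20 ng can lower apparent expression against U6.
4. Keep your columns, provided they retain small RNAs, and standardize biopsy size and time to freezing. Genomic DNA carryover may inflate the weak targets despite clean no-RT controls, so compare DNase-treated and mock-treated aliquots, and treat routinely if ΔCt shifts.
5. Balance groups across batches, fix analysis thresholds, and overlap reagent lots.

Before starting, run about ten samples both ways to link your existing data.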